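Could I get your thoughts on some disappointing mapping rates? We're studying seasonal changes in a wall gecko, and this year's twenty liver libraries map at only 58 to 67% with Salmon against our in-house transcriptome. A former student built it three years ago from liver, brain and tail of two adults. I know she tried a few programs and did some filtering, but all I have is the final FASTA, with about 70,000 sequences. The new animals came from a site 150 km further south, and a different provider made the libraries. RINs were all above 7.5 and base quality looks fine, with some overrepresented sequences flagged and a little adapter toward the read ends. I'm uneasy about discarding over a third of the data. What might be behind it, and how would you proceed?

I'd first suspect the new library preparation, since overrepresented sequences could mean rRNA, and rRNA depletion instead of poly(A) selection also brings in many intronic reads. Next comes an incomplete reference, because filtering may have removed UTRs or abundant transcripts, and two adults could easily miss seasonal genes such as vitellogenins. Adapters may cost a few points. Population divergence could matter too, as wall geckos include deeply split lineages.

Ask the provider which kit they used, trim with fastp, and rerun Salmon with -l A and --writeUnmappedNames. For two or three libraries, screen the unmapped reads with SortMeRNA, assemble the remainder, and BLAST the most abundant contigs along with the overrepresented sequences.

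If they are mostly ribosomal or intronic, you are losing little useful information and can proceed. If they are gecko genes absent from the FASTA, or diverged versions of ones present, rebuild with Trinity or rnaSPAdes using new reads from every season, check it with BUSCO, and requantify everything. I'd lean toward rebuilding anyway, since it gives you a documented reference from the right population. A genome from your species, if available, would be better still.

Before testing expression, plot mapping rate against season and sex. An even loss is usually tolerable, but one that tracks season could hide the very genes you want.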